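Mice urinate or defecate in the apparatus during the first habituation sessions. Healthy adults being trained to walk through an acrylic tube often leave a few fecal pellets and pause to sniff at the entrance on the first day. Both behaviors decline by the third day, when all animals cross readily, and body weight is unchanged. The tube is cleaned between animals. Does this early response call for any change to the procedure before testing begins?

No change is needed. A few fecal pellets, some urine and sniffing at the entrance are normal responses to an unfamiliar apparatus. Their decline by the third day, together with ready crossing and stable weight, shows that habituation has worked, so testing can begin as planned.

Keep the handler, lighting and time of day the same as in training, and let the cages settle in the room for about 30 minutes beforehand. Continue cleaning between animals, and let the tube dry fully, since a wet floor or lingering ethanol can itself cause hesitation. A second, identical tube saves time because one can dry while the other is in use.

On each test day, give every mouse a refresher crossing from each end before its first match. An occasional pellet or pause may return when the animals first meet an opponent, and this is no reason to retrain them or discard the trial.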